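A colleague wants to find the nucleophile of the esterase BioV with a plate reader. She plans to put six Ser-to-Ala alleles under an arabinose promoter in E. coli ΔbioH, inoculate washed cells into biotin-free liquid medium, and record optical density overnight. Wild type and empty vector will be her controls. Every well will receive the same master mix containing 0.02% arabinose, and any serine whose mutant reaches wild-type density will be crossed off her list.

This plan risks crossing off the right serine. BioV without its catalytic serine keeps weak activity, and when induction makes the protein abundant, that is enough to rescue ΔbioH on agar. I would expect the same trouble in wells. The cell's tiny biotin requirement probably explains why so little activity suffices, though the change I recommend holds whatever the explanation.

She should make two master mixes, with and without arabinose, using biotin-free M9 with 0.2% glycerol, 0.05% vitamin-free Casamino acids and 0.1 U/mL avidin. Every strain goes into both, and into a biotin-supplemented well without avidin to confirm viability. Provided the wild type grows uninduced, the uninduced curves are the ones to score.

A mutant that grows only with arabinose fits loss of the nucleophile. She can confirm the defect against purified wild type at 3, 10, 30 and 100 nM, well below the roughly 300 nM at which the catalytic mutant starts to show cleavage. I would approve the run once the uninduced wells are in the layout.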